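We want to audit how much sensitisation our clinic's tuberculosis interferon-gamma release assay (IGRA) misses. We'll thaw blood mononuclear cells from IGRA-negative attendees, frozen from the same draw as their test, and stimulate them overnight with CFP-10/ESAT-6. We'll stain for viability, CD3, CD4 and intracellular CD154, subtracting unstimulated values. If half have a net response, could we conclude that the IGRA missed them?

Most people would ask about infection between the two tests, but using a single draw rules that out. The difficulty is that you're judging one test by another whose false-positive rate is unknown. Every error in the newcomer then looks like a discovery. A blank can't reveal that rate, because it doesn't show what stimulation does to a truly negative sample. Any noise or non-specific activation in your CD154 count would be charged to the IGRA, making it look worse than it is.

So no. Overnight CD154 alone can greatly overcount sensitisation, and may not rise significantly even when people convert. Its source is unresolved, and real IFN-γ-independent responses are reported after heavy exposure, so you could claim only CD154 upregulation of unconfirmed specificity.

Add IFN-γ, TNF and IL-2, and define responders by CD4 cells making any of them. Insist on both a false discovery rate no higher than 0.01, using the mixture model MIMOSA on paired counts, and a frequency at least threefold above zero-antigen background. As labs disagree about CD154, include IGRA-positive attendees, ideally with pre-conversion samples, and check which markers rise with conversion.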